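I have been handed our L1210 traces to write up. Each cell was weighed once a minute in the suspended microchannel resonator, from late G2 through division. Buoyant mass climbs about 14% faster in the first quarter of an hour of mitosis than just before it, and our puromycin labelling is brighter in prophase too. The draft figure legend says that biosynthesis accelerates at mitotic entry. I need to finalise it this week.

I can't approve that legend yet. Cells swell on entering mitosis, and accompanying solutes, possibly ions, could supply the whole excess even while translation rises. I'll reweigh with vehicle or 10 µM EIPA, present from two hours before mitosis, checking that swelling is suppressed and G2 growth preserved. I'll also repeat the labelling in both conditions. If the excess vanishes with translation unchanged, I'll call it swelling-associated and use the inhibited slope as my biosynthesis proxy. If translation drops too, I can't separate them. Evidence for this control is thin, so those checks matter.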